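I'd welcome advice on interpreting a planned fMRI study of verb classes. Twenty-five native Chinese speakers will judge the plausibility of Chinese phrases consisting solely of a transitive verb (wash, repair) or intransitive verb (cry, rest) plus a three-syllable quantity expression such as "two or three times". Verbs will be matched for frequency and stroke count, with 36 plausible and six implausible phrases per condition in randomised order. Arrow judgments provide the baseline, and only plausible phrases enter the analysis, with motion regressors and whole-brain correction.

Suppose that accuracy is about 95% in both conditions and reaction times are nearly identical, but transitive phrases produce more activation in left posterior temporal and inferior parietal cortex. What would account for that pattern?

The natural reading is that readers retrieve more argument information for transitive verbs. "Repair" specifies both someone who acts and something acted upon, whereas "rest" needs only one participant. Left posterior temporal and inferior parietal cortex support this knowledge about verbs and events, and it can be accessed even when no object is printed.

That reading would be weakened if the missing object made the transitive phrases awkward, so that the extra activity reflected attempts to make sense of them. In English, "repair two or three times" does sound incomplete. Chinese, however, routinely omits objects, and a verb followed directly by a frequency expression is an ordinary construction for both classes. Your task is also sensitive to this very problem: if one set sounded appreciably worse, people judging plausibility should reject it more often or hesitate longer. Accuracy of about 95% in both conditions and nearly identical reaction times show neither effect, so awkward wording is an unlikely source of the difference.

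With frequency and stroke count matched and the phrase frame shared, the first reading holds. The pattern is best explained by the richer argument structure of transitive verbs, including the implied thing acted upon, which readers retrieve as part of understanding the verb. That can increase local neural activity without measurably delaying the judgment.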